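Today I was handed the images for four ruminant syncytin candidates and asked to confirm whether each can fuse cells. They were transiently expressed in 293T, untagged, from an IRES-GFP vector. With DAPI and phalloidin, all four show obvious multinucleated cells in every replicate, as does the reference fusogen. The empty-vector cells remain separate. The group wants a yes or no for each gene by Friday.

Does the vector give me any reason to hold off? A downstream IRES-GFP can mask a weak fusogen, so I would want untagged genes expressed alone if I had a blank result to interpret or a ranking to produce. But all four fused clearly above the empty-vector background, and the question is only whether they can. No activity has been hidden from that call. I will answer yes for each, attach representative fields with the controls, and state the construct and cell line. No new cloning is needed.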